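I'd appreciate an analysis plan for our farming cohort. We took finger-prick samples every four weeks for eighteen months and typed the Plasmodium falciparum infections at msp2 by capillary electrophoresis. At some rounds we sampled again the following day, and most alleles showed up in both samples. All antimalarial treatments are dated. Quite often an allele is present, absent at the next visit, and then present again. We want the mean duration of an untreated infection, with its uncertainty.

The standard analysis suits your data. Single-locus estimates become probable lower bounds when a parasite can relapse from the liver with the same genotype, as vivax does, because the model can then divide a long infection into several short ones. Your parasite is falciparum, which has no dormant liver stage, so that explanation never enters the fit.

1. Build a record for every participant and allele, marking each visit positive, negative or missed.

2. Give each genotype an acquisition rate, so that common alleles can return through new bites. Include a per-sample detection probability to explain gaps caused by sequestration or low density. You need no relapse or liver-clearance terms.

3. Use Weibull durations with mean d, shape k and scale d/Γ(1+1/k).

4. Set the detection prior from your consecutive-day pairs. About 0.7 is a reasonable starting value for this species, but your own repeats take precedence.

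5. Enter treatments and their prophylactic periods, so that drug cures are not counted as natural clearance. Allow infections to begin before enrollment and outlast follow-up.

6. Sample infection times, clearance times and parameters jointly by MCMC. Run several chains and confirm that they agree.

7. Do a routine recovery check by simulating your schedule over a range of durations, shapes and detectabilities, then refitting with the same priors. Falciparum duration is generally recovered, although it can come out low when detection is poor or k is small. Your repeats are reassuring about detection, so look mainly at the fitted k.

8. Refit using alternate visits to check sensitivity to sampling frequency.

If these checks are satisfactory, report the posterior estimate of d and its 95% credible interval as the mean duration detectable by genotyping. You can read that interval in the ordinary way, with uncertainty on both sides.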